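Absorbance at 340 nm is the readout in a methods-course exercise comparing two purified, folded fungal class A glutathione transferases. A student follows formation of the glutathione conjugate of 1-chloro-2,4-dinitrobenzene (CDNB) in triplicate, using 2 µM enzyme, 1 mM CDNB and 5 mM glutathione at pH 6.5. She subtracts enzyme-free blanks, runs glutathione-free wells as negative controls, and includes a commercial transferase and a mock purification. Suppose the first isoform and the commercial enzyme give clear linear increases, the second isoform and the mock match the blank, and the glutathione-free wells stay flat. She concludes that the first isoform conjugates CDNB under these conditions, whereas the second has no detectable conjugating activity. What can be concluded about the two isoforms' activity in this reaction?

The assay registers the absorbance gained when glutathione displaces chloride from CDNB. Because the conjugate itself absorbs, no coupling enzyme stands between catalysis and signal. The claims therefore depend on whether something else could raise absorbance for the first isoform, and whether real conjugation could stay hidden for the second.

Spontaneous conjugation is the obvious alternative source of a rise, but it is slow at pH 6.5 and is removed by the enzyme-free blank. Protein aggregation or a direct reaction of CDNB with the protein should also appear without glutathione, and those wells are flat. A host transferase carried through purification should appear in the mock, which matches the blank. Together, these controls support assigning the increase to the first isoform.

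The negative result needs more thought. At 2 µM, a very active enzyme could exhaust the CDNB before the first reading and leave a flat trace. However, with an absorption coefficient near 9.6 per millimolar per centimetre, converting 1 mM substrate would leave several absorbance units of product, and those wells would not match the blank. Nor is a modest rate easily missed. Just one turnover per enzyme per minute would add about 0.02 absorbance units per minute over a centimetre path, or roughly half that in a typical well. Much slower catalysis, or a single turnover followed by tight product binding, could escape notice, but the word "detectable" allows for that.

Faulty reagents or instrument settings are excluded by the two active enzymes, and the second protein is stated to be folded. It might prefer another electrophile, need a different pH, or perform another reaction such as removing glutathione from a conjugate. Those possibilities would matter if she called it inactive in general or denied that it was a transferase, but her statement concerns only this reaction under these conditions. Testing them would answer a different question.

Her conclusion stands as written, and the exercise needs no further control. The first isoform catalyses conjugation of CDNB with glutathione under these conditions, and the second shows no detectable activity in the same assay.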